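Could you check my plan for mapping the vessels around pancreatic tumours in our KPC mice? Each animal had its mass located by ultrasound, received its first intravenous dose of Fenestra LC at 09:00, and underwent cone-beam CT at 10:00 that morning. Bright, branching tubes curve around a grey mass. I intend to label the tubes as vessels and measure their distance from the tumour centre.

Your reading is sound. Fenestra LC can brighten KPC tumour tissue itself, which complicates vessel labelling in scans taken a day or several days after a dose. Your mice were scanned one hour after their first injection, when the agent mainly shows blood, so delayed accumulation does not affect these images.

Segment the bright tubes as planned. Follow each through adjacent slices to a larger vessel, and exclude bone, liver and spleen. Then align the ultrasound with the CT to place the tumour centre and measure your distances.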